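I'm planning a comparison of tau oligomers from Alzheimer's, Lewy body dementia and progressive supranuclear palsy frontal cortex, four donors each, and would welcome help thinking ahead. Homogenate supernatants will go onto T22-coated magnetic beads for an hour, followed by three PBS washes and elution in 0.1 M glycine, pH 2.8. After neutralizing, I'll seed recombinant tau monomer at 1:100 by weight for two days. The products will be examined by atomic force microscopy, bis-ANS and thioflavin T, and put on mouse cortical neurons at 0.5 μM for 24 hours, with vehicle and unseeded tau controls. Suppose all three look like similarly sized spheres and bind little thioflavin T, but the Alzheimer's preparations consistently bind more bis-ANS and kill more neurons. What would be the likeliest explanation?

Your three structural readouts measure different things. Atomic force microscopy gives overall size and shape, thioflavin T reports mainly on fibrillar cross-β structure, and bis-ANS reports on accessible hydrophobic patches. Similar spheres with little thioflavin T binding can therefore be nonfibrillar oligomers that differ considerably in packing. Exposing more hydrophobic surface would favour interactions with membranes, giving a plausible link to neuronal death.

The alternative I'd weigh most carefully is β-amyloid carried through the pull-down, since Alzheimer's cortex is rich in it and PBS washes are mild. Your dilution limits this considerably, though. Assuming full-length tau, 0.5 μM in monomer terms is roughly 23 μg/mL, of which about 0.23 μg/mL is seed. Even a seed made entirely of β-amyloid would supply only about 50 nM, and contamination of a few percent would give roughly 1–3 nM. That might affect synapses, but is unlikely to cause substantial extra death within 24 hours. It would also be well under a thousandth of the protein, so it would need extraordinary dye binding to explain the bis-ANS signal.

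You might also wonder whether the Alzheimer's seeds simply convert more monomer, giving more oligomer per dose. That could raise both signals, but a large difference in yield should tend to show up as more particles in your images, and nothing you describe suggests that. Comparing residual monomer by size exclusion would let you make the claim per unit of oligomer.

The likeliest explanation is that the Alzheimer's seeds template a distinct tau oligomer conformation with more exposed hydrophobic surface, making it more toxic despite its similar size and low fibril content. Stronger membrane binding, disruption or uptake would be reasonable mechanisms, although these measurements alone would show that hydrophobicity accompanies toxicity without establishing that it causes it.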